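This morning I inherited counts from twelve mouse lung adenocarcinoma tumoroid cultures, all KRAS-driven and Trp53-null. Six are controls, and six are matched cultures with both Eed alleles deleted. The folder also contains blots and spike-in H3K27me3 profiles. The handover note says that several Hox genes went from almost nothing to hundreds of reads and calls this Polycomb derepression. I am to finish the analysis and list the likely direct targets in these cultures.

Counts like these arise when a promoter loses PRC2 repression in a cell that has the activators needed to transcribe it. PRC2 can use either EZH2 or EZH1 as its enzyme. When only Ezh2 is deleted, lung tumoroids retain some H3K27me3, possibly through EZH1, and their Hox genes stay silent even though monolayers induce them. With that genotype I would avoid using Hox as a positive control and look toward lineage genes such as Foxp2.

The deleted gene here is Eed. Both versions of the complex need it, so no functional PRC2 remains to keep Hox promoters methylated. I have no reason to distrust the note just because these are tumoroids, and I will follow the standard workflow.

1. I will check sample identities and replicate clustering, then confirm that the blots show loss of EED and H3K27me3.

2. I will remove genes with negligible counts throughout, keeping those expressed in only one genotype, since newly activated genes are what I want.

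3. I will fit knockout against control with the pairing included and call increases at an FDR below 0.05.

4. I will scale the chromatin profiles to the spike-in, because normalizing to read depth can disguise a genome-wide loss.

5. I will intersect the induced genes with promoters that are marked in controls and lose the mark in knockouts. These become my likely direct targets, and the other increases get labeled as possibly indirect.

6. I will plot Hox counts beside their chromatin tracks as supporting evidence of derepression.

I do not need every Hox gene to respond, because removing repression does not supply a missing activator. Those that did respond have ample reads, so their induction is interpretable. Provided the routine quality checks pass, I will keep the note's conclusion and send the list.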